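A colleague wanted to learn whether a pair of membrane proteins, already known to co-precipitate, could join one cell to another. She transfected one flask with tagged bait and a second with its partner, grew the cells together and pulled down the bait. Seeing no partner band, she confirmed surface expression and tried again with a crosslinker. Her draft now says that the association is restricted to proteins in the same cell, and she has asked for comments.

A bait can depend on partner in its own membrane to recover partner from an adjoining cell. When it does, a mixture of singly transfected cells may yield no band at all, however carefully it is repeated. Her surface checks and crosslinking leave this possibility untouched, so the draft's conclusion is premature.

The experiment she still needs pairs bait-plus-partner cells with neighbours carrying a recognizably different partner. I recommend the following procedure.

1. Review expression in the native tissue, counting weak expression, and test the host line for endogenous partner. Shared expression or partner self-association strengthens the concern. It is weaker if the proteins never occupy the same cell.
2. Obtain a "resident" and a "neighbour" version of the partner. Orthologues with species-specific antibodies will do, as will different cytoplasmic tags that preserve binding motifs. Keep the neighbour version out of all bait transfections.
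3. Pair neighbour-version cells with each of three populations, expressing bait alone, bait plus resident, or resident alone. Also pair bait-plus-resident cells with empty-vector cells. Hold bait and neighbour-version levels comparable.
4. About 24 hours after transfection, trypsinize, mix and culture for 48 hours. In parallel, grow bait-plus-resident and neighbour-version cells separately, combining them only after lysis.
5. Pull down the bait, then blot inputs and precipitates for bait and both versions. Score the neighbour version per unit of recovered bait, as only that version must have come from another cell.
6. Accept a signal only if it exceeds the empty-vector and combined-lysate controls and the bait-free lane is clean.

A band that requires the resident version supports a complex between cells that needs partner on the bait's side. Bands with and without it show that the addition is unnecessary. If both lanes stay empty, she can say that association between cells was not detected in this system.

This dependence has little documentation, so her pair may or may not show it. Even a positive would leave direct contact and importance in the tissue unproven.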